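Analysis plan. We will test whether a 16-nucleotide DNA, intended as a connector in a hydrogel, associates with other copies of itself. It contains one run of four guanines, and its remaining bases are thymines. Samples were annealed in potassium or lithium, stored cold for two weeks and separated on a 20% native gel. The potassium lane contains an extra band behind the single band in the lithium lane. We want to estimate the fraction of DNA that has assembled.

Slow bands arise when strands associate or when one strand adopts a slowly migrating shape. With four runs of two guanines, a lone strand can form a two-tetrad quadruplex that trails unfolded DNA, so position cannot establish association. This connector has only one guanine run and cannot build a quadruplex alone. We will therefore read the extra band as multistranded in the usual way. After subtracting background, we will divide its intensity by the lane total and report that approximate fraction with the DNA and potassium concentrations.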